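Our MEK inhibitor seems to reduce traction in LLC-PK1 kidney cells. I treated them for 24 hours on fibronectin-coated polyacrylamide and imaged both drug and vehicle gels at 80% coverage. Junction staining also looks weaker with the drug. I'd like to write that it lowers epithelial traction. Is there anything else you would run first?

Yes, run fully closed sheets alongside fresh 80% cultures, each with and without drug, varying seeding while holding timing constant. Closure alone can cut vehicle traction close to threefold, so unchanged inhibited cells could end up pulling harder than controls. Whether your line behaves this way needs testing, as the evidence is sparse. Across three or more experiments, estimate how ln(drug/vehicle traction) differs between coverages, with a confidence interval. Inspect the absolute values to learn which group accounts for any difference. Until then, restrict your claim to 80% coverage and note that the direction may differ elsewhere.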